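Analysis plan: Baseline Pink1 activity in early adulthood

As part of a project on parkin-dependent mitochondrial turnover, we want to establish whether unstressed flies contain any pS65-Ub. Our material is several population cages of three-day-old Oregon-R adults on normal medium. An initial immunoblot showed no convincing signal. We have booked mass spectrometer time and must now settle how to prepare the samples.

Isolate mitochondria by conventional differential centrifugation, collecting milligrams per sample, then digest the protein and enrich phosphopeptides for mass spectrometry. Isolation becomes misleading in untreated parkin nulls, whose pS65-Ub collects on distended, damaged mitochondria that are probably lost along the way. Those animals call for whole-fly detergent lysates. Young Oregon-R flies are wild type and have no such backlog of damaged organelles. Their difficulty is simply that the mark is scarce, so concentrating it is appropriate, and the empty immunoblot should not be read as absence.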